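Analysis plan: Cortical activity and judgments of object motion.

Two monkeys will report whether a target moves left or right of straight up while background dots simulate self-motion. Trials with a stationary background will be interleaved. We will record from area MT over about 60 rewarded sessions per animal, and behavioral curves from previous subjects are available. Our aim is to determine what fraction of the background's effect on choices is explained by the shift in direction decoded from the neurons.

The behavioral shift is our denominator, so learned compensation would inflate this fraction. Rewarding physical direction encourages compensation even if ambiguous trials pay randomly. We will therefore update a joint psychometric fit after each trial, with priors from previous subjects. Each background's midpoint will equal its perceptual shift, fixed at zero for stationary dots, plus one shared decision bias. Rewards will switch from left to right at the estimated perceptual shift alone, and its final daily value will be the denominator. Because this approach has little animal validation, we will check for decline across sessions.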